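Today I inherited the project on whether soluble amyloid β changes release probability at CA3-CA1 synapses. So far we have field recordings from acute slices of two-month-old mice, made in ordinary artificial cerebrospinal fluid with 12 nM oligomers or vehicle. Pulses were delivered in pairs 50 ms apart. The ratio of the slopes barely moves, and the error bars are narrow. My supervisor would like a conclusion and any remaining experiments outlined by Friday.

It is tempting to write "no presynaptic effect," but all I know precisely is the ratio. Release could still have changed. Our concentration lies where oligomers can enhance it, whereas a few hundred nanomolar can suppress it in slices.

Two effects might be cancelling. More release would pull the paired-pulse ratio (PPR) down. Meanwhile, AMPA receptors already desensitized at rest would leave less for the first pulse to desensitize, pushing PPR up. That proposal awaits replication, and other labs' findings conflict on whether desensitization normally reduces PPR. I will have to see what our controls do.

The central experiment will be FM1-43 unloading. I will load terminals, stimulate them, and compare destaining rates under oligomers and vehicle. Postsynaptic receptors play no part in that readout, so I will trust it more if the recordings disagree.

Alongside it, I will block desensitization with 100 µM cyclothiazide in both groups, keeping solvent and exposure equal. This is only corroboration, given the drug's own actions on release and inhibition. Time-matched slices without it will separate its effect from drift. After at least 10 minutes of settling and a check for population spikes, I will record pairs at 25, 50, 100 and 200 ms. Oligomers or vehicle then join the cyclothiazide for 30 minutes before I repeat the series.

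PPR will be the averaged second slope divided by the averaged first. Relative to vehicle, a decline with a larger first response would indicate more release, and the mirror image would indicate less.

To probe masking, another set gets cyclothiazide after treatment. I will directly test whether ΔPPR(vehicle) − ΔPPR(oligomers) exceeds zero, where Δ is the drug-induced change. Treated slices should also show more response growth. Without a PPR rise in controls, I cannot claim masking.

On Friday I will report that altered release remains possible and that imaging comes next.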